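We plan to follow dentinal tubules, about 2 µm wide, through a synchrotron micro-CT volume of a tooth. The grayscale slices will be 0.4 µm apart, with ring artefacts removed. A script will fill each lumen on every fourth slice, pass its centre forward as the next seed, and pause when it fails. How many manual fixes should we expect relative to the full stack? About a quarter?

**Best answer:** That estimate assumes that a handover is equally reliable however far it reaches. When software looks for something at its previous location, greater separation gives it more opportunity to have shifted or changed shape. Tiny objects leave little tolerance for either.

Your lumens are only a few voxels wide, and each seed would have to remain valid across 1.6 µm. I suspect that a quarter is optimistic, and you could even end up with more fixes.

That reversal happens in serial light micrographs of myelinated axons under 4 µm. Going from 0.8 to 1.6 µm spacing adds about a third to total corrections, because the failure rate more than doubles, probably through seeds falling outside the interiors. The number can't be transferred to teeth, especially as CT slices lack the alignment errors of cut sections.

To find out, take about 25 µm of the volume and a fixed set of tubules, with the narrowest in their true proportion. Trace every slice, every second and every fourth. Compare total pauses over that depth, and use every slice unless those totals support skipping.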